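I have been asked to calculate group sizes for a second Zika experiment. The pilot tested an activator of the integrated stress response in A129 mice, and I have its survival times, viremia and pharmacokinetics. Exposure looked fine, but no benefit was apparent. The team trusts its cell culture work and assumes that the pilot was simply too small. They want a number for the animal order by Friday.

Any sample size assumes an effect, so I first need to know whether one is possible here. A129 mice cannot sense type I interferon. Our compound works through the host and might require that signal, however unrelated the stress response sounds. If so, more mice could just estimate zero more precisely.

Before ordering, I will request bone marrow macrophages from A129 and wild-type 129 mice, infected in parallel and given vehicle or drug at concentrations that spare viability. I need viral RNA and titers, with wild-type controls comfortably above the detection limit. For each genotype I will compute log10(vehicle titer / treated titer), and I will fit log titer against genotype, treatment and their interaction.

If only wild-type cells respond, I will call the pilot inconclusive and propose primary human cells next. If both respond, the pilot counts against the drug, and any repeat should be sized for the smallest worthwhile benefit. If neither does, I will revisit which cell types respond.

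There is little precedent for this dependence, so I would verify any gap with a receptor-blocking antibody.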